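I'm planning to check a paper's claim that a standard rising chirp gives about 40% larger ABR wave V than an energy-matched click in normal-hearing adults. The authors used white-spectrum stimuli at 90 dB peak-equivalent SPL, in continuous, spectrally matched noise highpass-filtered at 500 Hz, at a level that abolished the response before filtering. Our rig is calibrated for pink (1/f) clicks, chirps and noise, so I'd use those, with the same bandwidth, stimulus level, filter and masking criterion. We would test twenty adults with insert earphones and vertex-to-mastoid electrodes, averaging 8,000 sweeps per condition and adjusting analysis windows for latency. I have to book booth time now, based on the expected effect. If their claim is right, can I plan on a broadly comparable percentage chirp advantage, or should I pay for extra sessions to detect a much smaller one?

We should start with why a chirp helps. It presents low frequencies early to offset cochlear travel time, so that neurons fire more nearly together. Changing from white to pink leaves that timing intact but changes which regions contribute most. Without masking, this could alter the percentage considerably, because we would be reweighting the whole cochlea.

Here, though, noise highpassed at 500 Hz masks the more basal regions in both experiments. We are comparing click and chirp mainly within the same apical band. If we assume a lower edge of 100 Hz, pink weighting tilts that band by about 7 dB from end to end, and it does so for both stimuli. The delays across the band remain substantial, so the chirp still has dispersion to correct. Nor should the weaker high frequencies in pink noise let the base escape masking, since our stimuli are tilted equally and we set the noise by the same abolition criterion.

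Equal peak level does not mean equal level within that band, however. Assuming a bandwidth of 100 Hz to 10 kHz, we would deliver roughly 10 dB more there. Chirp advantages can shrink at high levels as excitation spreads basally, so our forecast depends on the response really remaining apical. The matched masker works against that spread, but abolition with unfiltered noise does not strictly prove that it does so after filtering. We can check cheaply, because an apical wave V should arrive markedly later than an unmasked one. Nothing stated suggests that the masking will fail, so this does not justify forecasting a much smaller effect.

Low-frequency responses are broad and small, but that was also true for the authors. Twenty paired comparisons with 8,000 sweeps and latency-adjusted windows are a reasonable design for an effect near 40%.

If their claim is right, I am fairly confident that we can expect a broadly comparable advantage, though not exactly the same percentage. We should book the planned sessions without extras, and add a brief unmasked click run in the first few listeners to confirm the latency shift.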